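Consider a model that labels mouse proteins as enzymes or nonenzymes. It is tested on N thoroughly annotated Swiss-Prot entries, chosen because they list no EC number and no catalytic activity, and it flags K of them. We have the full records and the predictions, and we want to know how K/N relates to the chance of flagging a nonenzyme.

Catalysis is sometimes recorded only in other fields, so a fraction c of these entries are enzymes. If the model flags those at rate s and true nonenzymes at rate f, then K = (1 − c)Nf + cNs, giving K/N = (1 − c)f + cs. With enzymes present, this exceeds f whenever s does.

Estimating f therefore requires separating the mixture. Blind to predictions, use names, families, Gene Ontology terms and cautions to grade entries as enzyme, likely enzyme, supported nonenzyme or uncertain. Compare flagged fractions across grades, and estimate f from supported nonenzymes, with and without uncertain entries.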